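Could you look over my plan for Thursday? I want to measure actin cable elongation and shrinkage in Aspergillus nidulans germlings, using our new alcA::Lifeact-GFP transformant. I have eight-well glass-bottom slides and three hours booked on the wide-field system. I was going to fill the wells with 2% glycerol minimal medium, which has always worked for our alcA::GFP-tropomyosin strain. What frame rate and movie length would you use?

Use 100–200 ms intervals for 30–60 s, but change the medium first, as that matters far more. Glycerol suits tropomyosin, yet it produces enough Lifeact to stabilize actin. Your cables would extend at around a sixth of their normal speed.

On Wednesday, fill the Lifeact wells with minimal medium containing 2% threonine and 0.01% glucose. Threonine induces alcA while the glucose restrains it, leaving expression lower than on glycerol. As the transformant is new, include wells with slightly less and slightly more glucose, keeping spore number and volume equal. Stay well below 0.1%, where fluorescence almost vanishes. Put the tropomyosin strain in two wells of 2% glycerol, and incubate everything overnight at 28°C.

On Thursday, leave the medium in place and choose the faintest Lifeact condition with traceable cables. For those in focus, calculate length change per second during growth and shrinkage separately. Look for about 0.4–0.6 µm/s. Meshes or speeds near 0.1 µm/s call for a little more glucose. This mixture is not widely validated, and your tropomyosin wells will help reveal any remaining slowdown.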